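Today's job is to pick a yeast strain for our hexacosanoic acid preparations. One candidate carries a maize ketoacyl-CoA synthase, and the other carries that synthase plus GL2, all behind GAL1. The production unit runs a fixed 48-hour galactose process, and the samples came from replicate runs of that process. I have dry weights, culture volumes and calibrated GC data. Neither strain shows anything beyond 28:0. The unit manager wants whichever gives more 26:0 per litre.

The samples come from the very process the chosen strain will run in. That matters, because a maize pair stopping at 28:0 on galactose would otherwise give me pause. Such pairs can seem only to boost quantity under GAL1, yet add two more carbons when driven by GPD for three days on glucose. If I were deciding what GL2 is capable of, I would need that second regime.

Here I am ranking yields of an existing product under conditions that will stay the same. Whatever these genes might make elsewhere cannot alter what the unit harvests, so a direct comparison is right.

For each run, I will multiply milligrams of 26:0 per gram of dry cells by grams of dry cells per litre. I will then compare the strain means, with a confidence interval on the difference and independent runs as the replicates. If one strain is clearly ahead, I will recommend it for this process. If they cannot be distinguished, the single-gene strain is simpler to maintain. No recloning is called for.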